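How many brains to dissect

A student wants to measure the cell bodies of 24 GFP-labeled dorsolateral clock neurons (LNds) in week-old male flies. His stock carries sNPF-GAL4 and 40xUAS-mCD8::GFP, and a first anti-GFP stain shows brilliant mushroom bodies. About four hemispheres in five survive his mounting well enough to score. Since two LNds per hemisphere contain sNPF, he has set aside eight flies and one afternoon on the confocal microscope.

The figure of two LNds describes the peptide, whereas the student will be selecting cells by a driver. sNPF-GAL4 can light up the mushroom bodies while rarely labeling clock neurons, even with an antibody-stained 40xUAS reporter. He should expect under 0.5 labeled LNds per male hemisphere and about zero in females. The small ventrolateral neurons are similarly scarce.

He should first run a pilot in males fixed around ZT20, twenty hours after lights-on. Timeless and PDF staining will identify the clock cells, within which he can score GFP. Finding k positives then takes about k/(2rf) brains, where r is positives per hemisphere and f is the countable fraction of hemispheres. If r were 0.2, he would need 24/(2 × 0.2 × 0.8) = 75 brains. His eight would supply only two or three cells.

The pilot matters because these rates are loosely established, for only one line, and the apparent sex difference is unproven. If r is near zero, he should try another driver and count its labeling afresh.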